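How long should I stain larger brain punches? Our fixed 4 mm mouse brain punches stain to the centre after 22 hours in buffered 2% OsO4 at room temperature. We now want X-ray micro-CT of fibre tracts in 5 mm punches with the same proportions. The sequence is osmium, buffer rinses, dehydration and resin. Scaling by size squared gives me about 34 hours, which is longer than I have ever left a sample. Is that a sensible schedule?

Yes, about 34 hours is the right starting point.

Scaling a staining schedule becomes unreliable when thick tissue goes from osmium into a separate potassium ferrocyanide bath. That solution can take deposited osmium out of the exterior before the interior has been treated, and very long exposure at room temperature can break the tissue apart. Its duration has to be established independently. Your punches go from osmium through rinses to dehydration, so they never meet that solution. The staining time you are changing is for osmium penetration, which is what the square law describes.

You can proceed as follows.

1. Measure the distance from the centre to the nearest surface. If your punches are at least as long as they are wide, this is 2 mm for the old size and 2.5 mm for the new one.
2. Apply t₂ = t₁(x₂/x₁)², with t as time and x as that distance. You get 22 × (2.5/2)², or a little over 34 hours. The relation is approximate, so rounding up to 35 or 36 is reasonable.
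3. Keep the same fixation, buffer, temperature and 2% concentration, since your reference time depends on them. Each new punch has nearly twice the volume, so double the solution too. Use tightly closed vials in a fume hood.
4. Confirm penetration in the first punch, either by scanning it or by cutting a spare in half. If the centre is still unstained, extend the incubation.
5. Rinse, dehydrate and embed in your usual order, allowing extra time for solvent and resin to exchange in the larger pieces.

Once the centre is stained, run the rest of the batch on that schedule and scan the fibre tracts as planned.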